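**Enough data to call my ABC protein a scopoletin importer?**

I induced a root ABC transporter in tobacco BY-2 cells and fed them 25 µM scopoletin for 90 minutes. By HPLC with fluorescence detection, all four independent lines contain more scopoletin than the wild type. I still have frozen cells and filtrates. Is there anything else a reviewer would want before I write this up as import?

**Accepted answer**

Yes, they'll want to know where the rest of the scopoletin went. BY-2 cells readily glucosylate it to scopolin, which can dwarf the free pool. A line making an exporter can hold extra free coumarin yet much less coumarin overall. Why the free pool rises is unproven, but all four of your lines could share the effect, so their agreement doesn't settle direction.

Extract the frozen cells in acidified methanol and measure scopoletin and its glycosides in both extracts and filtrates. With LC-MS, compare fed and unfed cells, look for gains of 162.053 Da per hexose, and calibrate with scopolin. With your HPLC, run each sample before and after β-glucosidase, confirming that digestion is complete.

Add up all forms as moles per flask, then divide the cellular total by the combined total for cells and filtrate. Make sure the lines return similar proportions of the dose.

You can argue for import if your lines retain a larger share than wild type and leave less outside. A smaller share with more outside points to export, whatever the free peak does.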